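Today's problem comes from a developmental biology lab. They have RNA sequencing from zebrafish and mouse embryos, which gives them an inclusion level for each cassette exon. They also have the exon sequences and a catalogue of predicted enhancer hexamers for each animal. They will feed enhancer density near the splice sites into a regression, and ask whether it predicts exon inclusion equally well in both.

Exon edges prefer much the same amino acids in fish and mammals, and that gives you a yardstick needing no motifs. The zebrafish RESCUE-ESE catalogue, heavy in C and light in A, favours the avoided ones. So a weak fish coefficient might just reflect the catalogue.

Before fitting, compare each catalogue's bases with verified enhancers, often A-rich. Then rank amino acids by codon excess in the catalogue, and by frequency slope moving away from the edge. Those rankings should run opposite ways. If they don't, test the shared and human hexamers likewise, and fit both species with each. Neither is proven in fish, so distrust conclusions that change between them.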